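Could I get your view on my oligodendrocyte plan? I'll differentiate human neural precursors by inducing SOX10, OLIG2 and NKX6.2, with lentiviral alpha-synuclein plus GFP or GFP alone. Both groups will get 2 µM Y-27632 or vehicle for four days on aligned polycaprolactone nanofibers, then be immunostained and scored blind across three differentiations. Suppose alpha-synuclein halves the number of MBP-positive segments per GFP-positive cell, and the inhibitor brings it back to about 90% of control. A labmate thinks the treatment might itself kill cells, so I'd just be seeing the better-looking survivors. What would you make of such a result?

Your labmate's idea can be sized by following the cells into the final ratio. A transduced precursor has to stay attached, differentiate, extend MBP-positive segments along fibers and survive staining. Any cell lost on the way leaves the denominator, so losing poor performers would raise the average. But to move from 50% to 90% of control by selection alone, you would have to lose about 44% of the cells, even if every lost cell had no segments and every productive cell survived. If the lost cells had some segments, the loss would have to be larger still.

That is an unlikely effect of 2 µM Y-27632. It is routinely used at 10 µM to improve the survival of human stem cells and neural precursors, and although four days is longer than some of those treatments, your dose is low. Such heavy loss should also be obvious in the GFP-positive counts you already collect. General toxicity would show in the treated GFP-only group, and toxicity specific to alpha-synuclein would show between its drug and vehicle groups.

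The surviving cells could also gain segments for a reason unrelated to alpha-synuclein, since ROCK inhibition relaxes actomyosin tension and promotes oligodendrocyte process extension. That would still be a real improvement, and your four groups let you interpret it. If GFP-only cells change little, the drug preferentially corrects the deficit. If they improve by a similar proportion, it is compensating through a general boost.

I would read your result as a real restoration of MBP-positive segment formation, with selective killing an unlikely explanation. Go ahead as planned, and report GFP-positive cells per field alongside segments per cell. Similar cell densities with more segments per field would answer your labmate directly. Describe it as rescue of nanofiber ensheathment, since this staining does not establish compact myelin.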